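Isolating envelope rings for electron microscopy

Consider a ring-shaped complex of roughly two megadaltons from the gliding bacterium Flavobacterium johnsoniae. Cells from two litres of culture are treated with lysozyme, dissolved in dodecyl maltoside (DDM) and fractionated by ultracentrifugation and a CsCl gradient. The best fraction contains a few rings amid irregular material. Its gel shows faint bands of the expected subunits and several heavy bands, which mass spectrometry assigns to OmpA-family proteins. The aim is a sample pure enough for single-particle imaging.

Lyse the cells with detergent first, apply lysozyme and EDTA to the resuspended high-speed pellet, and then pellet the complex again.

OmpA-family proteins bind peptidoglycan. In intact cells, lysozyme has limited access to this layer, and surviving fragments probably tie many such proteins into particles that sediment and band with the rings. Another gradient is therefore unlikely to help. Once the wall is exposed and concentrated, it can be digested so that its proteins become too small to pellet.

1. Hold washed cells on ice for 45 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% DDM, with nuclease and protease inhibitors.
2. Remove debris at 10,000 × g for 25 minutes at 4 °C.
3. Spin the supernatant at about 140,000 × g for 40 minutes at 12 °C.
4. Resuspend the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and **0.5 mg/mL lysozyme, and incubate for 15 minutes at 37 °C**.
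5. **Repeat the high-speed spin**, leaving the liberated proteins in the supernatant.
6. Take up the pellet in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA. Add CsCl to 30% (w/v) and run for 17 hours at about 215,000 × g in a small swinging-bucket rotor.
7. Dilute each fraction in buffer with 500 mM NaCl and 0.5% DDM, then pellet and resuspend it to remove the CsCl.

Examine the fractions by SDS-PAGE and negative staining. Ring subunits should now dominate, but confirm this by mass spectrometry, because contaminants can have the same size. Where possible, check that a subunit deletion mutant lacks the rings.

Support for this order is qualitative and comes from one species, with residual wall inferred. In an untested organism, divide a harvest and try both orders.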